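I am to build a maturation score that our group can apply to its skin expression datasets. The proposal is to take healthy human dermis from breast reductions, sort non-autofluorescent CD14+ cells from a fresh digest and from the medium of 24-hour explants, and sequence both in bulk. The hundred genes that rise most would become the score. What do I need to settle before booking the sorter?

Dermal CD14+ cells comprise two transcriptionally different subsets, one CD1c+ and dendritic-like, the other CD1c− and macrophage-like. After a day of culture, the emigrants can be essentially just the first. My top hundred genes could therefore be subset markers, and the score would call any sample rich in CD1c+ cells mature.

So my starting design is to sort CD14+CD1c+ cells from both preparations and save the CD1c− fractions. I'll set each boundary with a fluorescence-minus-one control and try including dim positives, as CD1c can slip a little in culture. Even then, my score may capture other effects of isolation and culture.

I can't take retention for granted, because little direct evidence supports it and labs disagree. For two or three donors, I'll count both subsets in fresh digest, emigrants including adherent cells, and digested spent explants.

If CD1c− cells remain in the explants near their starting numbers and emigrants are CD1c+, I'll build the score from the matched sorts. If many leave, I'll confirm their identity with other markers and derive one score per subset.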